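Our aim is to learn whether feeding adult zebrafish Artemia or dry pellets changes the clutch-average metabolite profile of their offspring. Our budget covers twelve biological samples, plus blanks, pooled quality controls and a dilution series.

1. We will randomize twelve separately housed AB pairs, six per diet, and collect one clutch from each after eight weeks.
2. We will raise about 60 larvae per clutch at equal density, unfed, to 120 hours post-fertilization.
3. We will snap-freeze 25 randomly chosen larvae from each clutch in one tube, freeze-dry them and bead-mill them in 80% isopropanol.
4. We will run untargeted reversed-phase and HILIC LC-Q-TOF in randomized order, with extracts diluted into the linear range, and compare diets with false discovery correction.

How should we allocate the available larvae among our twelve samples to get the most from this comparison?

Diet is assigned to pairs, and each pair supplies one clutch, so there are twelve independent units and twelve samples to spend on them. Since the aim is the clutch average, I want each tube to represent one clutch well.

My first thought is whether pooling hides anything needed here. It does lose the variation among siblings, but that is not part of the question. Extracting 25 randomly chosen larvae together gives a physical average, while the differences among clutches remain available for testing diet. Running single larvae would make each measurement noisier. Splitting clutches into duplicate tubes would mean dropping some pairs, and mixing clutches would blur the independent units.

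I also wonder whether 25 is enough when about 60 are available. A pool of 25 already cuts the sampling noise from individual larvae to a fifth or less of the spread among siblings. Taking 50 would reduce it further, but would do nothing about differences among parents or analytical noise, which I expect to matter more by then. It would also make equal pools harder to fill if a clutch had losses. I expect 25 larvae to provide ample material for both separations, and the dilution series will show which features respond linearly.

As for things that could pass for a diet effect, separate housing rules out a shared parental tank, and equal larval density deals with crowding. The larvae are unfed, so their own food cannot contribute, and they are collected at the same age. Randomized injection order keeps instrument drift from lining up with diet, while the blanks and pooled quality controls expose background and unstable features.

Six clutches per diet will mainly reveal large, consistent differences after false discovery correction, but no rearrangement of larvae can create more independent parents. I am confident the outline already makes the best use of the budget. Go ahead with one pool of 25 randomly chosen larvae from each of the twelve clutches, six per diet.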